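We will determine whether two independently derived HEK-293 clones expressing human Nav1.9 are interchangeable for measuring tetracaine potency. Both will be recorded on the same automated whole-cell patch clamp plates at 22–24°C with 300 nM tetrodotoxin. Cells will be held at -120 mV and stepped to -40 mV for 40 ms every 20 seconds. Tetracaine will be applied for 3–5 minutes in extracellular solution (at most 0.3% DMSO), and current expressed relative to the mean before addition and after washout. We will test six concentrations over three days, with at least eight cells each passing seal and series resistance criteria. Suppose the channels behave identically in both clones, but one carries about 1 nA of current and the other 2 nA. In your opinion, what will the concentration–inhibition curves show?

The curves should essentially overlap, with IC50s and Hill slopes that agree within experimental error, supporting use of either clone to measure tetracaine potency under this protocol.

Fractional block depends on drug concentration and channel state, and each cell is normalized to its own current. A half-blocking concentration takes 1 nA to 0.5 nA and 2 nA to 1 nA, giving the same point on the curve. Tetracaine block depends on voltage and use, but both clones have the same holding potential, pulse schedule, temperature and exposure. Averaging the baseline and washout currents also limits the effect of steady drift.

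DMSO could have a small effect of its own on sodium current, but to separate the curves it would have to act differently in the two clones. At no more than 0.3%, applied in the same solutions to identically behaving channels, any effect should be slight and shared, so it does not threaten the comparison.

The larger current does produce more voltage error, by 1 mV per megaohm of uncompensated series resistance. With cells passing resistance criteria and a test step near the broad peak of the Nav1.9 current–voltage relation, a few millivolts should barely change fractional inhibition.

The design is suitable for the question. The 1 nA clone may give slightly noisier points at strong block, but it should report the same potency.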